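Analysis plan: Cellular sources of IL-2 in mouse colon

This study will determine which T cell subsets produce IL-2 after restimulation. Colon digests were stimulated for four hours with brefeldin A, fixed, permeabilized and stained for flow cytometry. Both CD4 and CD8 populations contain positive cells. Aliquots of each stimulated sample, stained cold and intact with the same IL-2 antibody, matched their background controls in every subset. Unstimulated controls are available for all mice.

An antibody applied after permeabilization detects protein on the cell surface as well as inside. When cells carry a secreted factor captured from neighbors, they can therefore be mistaken for producers. Here the intact aliquots show no surface IL-2, so the standard analysis applies without correction.

We will gate live single T cells, set positivity from the controls, and count IL-2-positive cells as producers. For each subset, we will subtract the unstimulated percentage from the stimulated percentage, then compare CD4 and CD8 values paired by mouse.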